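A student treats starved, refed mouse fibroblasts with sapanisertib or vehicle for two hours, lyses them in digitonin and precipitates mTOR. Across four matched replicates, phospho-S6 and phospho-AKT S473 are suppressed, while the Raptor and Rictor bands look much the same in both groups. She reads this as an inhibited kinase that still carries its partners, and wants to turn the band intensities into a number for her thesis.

A partner's band intensity, P, depends on the amount of mTOR captured, M, the fraction carrying that partner, f, the fraction of those associations surviving extraction, s, and a detection factor, a. Within the linear range, P = a × M × f × s. The mTOR band is T = b × M, with its own detection factor b.

Dividing P by T removes capture differences. Dividing again by the vehicle ratio on the same blot removes the detection factors:

R = (P/T with drug) / (P/T with vehicle).

Thus R measures the relative change in f × s.

FKBP12-recruiting drugs such as everolimus can lower that product for both Raptor and Rictor within two hours, even with phospho-AKT preserved. With those drugs, expecting steady Rictor would be unsafe. Sapanisertib, however, competes with ATP and does not recruit FKBP12, so it is expected to block catalysis with little change in recovery.

The student's ordinary reading therefore holds. She should calculate R for each partner in each replicate, give the mean and confidence interval, and report values near one as no detectable change in recovery despite inhibited signaling.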